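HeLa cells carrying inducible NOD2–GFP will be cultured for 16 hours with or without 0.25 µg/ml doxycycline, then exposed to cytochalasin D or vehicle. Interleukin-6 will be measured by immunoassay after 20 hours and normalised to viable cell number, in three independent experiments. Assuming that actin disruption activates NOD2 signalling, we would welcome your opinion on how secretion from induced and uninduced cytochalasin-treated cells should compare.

An inducible receptor assay relies on the host having little receptor of its own while retaining the downstream pathway. HeLa cells fit well: they express little NOD2, possess RIP2 and NF-κB signalling, and secrete interleukin-6. Secretion does not require intact actin filaments, so cytochalasin D should not prevent the readout.

The method also assumes that the inducer is otherwise inert. Doxycycline can disturb mitochondrial translation and alter cytokine output, but 0.25 µg/ml is only about 0.5 µM, below the concentrations at which such effects are usually marked. To mislead, it would have to amplify the cytochalasin response substantially, which is unlikely at this dose. Parental cells given both compounds would confirm that.

NOD2 overexpression can also signal spontaneously. This may raise the baseline, but the induced vehicle group measures it directly.

Given the stated assumption, induced cytochalasin-treated cells should secrete clearly more interleukin-6 per viable cell than uninduced cytochalasin-treated cells, plausibly severalfold, although the size cannot be predicted closely. Uninduced cells may show a modest rise through endogenous NOD1, leaky expression or other stress pathways. The evidence for NOD2 involvement will be a larger increase over the matched vehicle in induced cells.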